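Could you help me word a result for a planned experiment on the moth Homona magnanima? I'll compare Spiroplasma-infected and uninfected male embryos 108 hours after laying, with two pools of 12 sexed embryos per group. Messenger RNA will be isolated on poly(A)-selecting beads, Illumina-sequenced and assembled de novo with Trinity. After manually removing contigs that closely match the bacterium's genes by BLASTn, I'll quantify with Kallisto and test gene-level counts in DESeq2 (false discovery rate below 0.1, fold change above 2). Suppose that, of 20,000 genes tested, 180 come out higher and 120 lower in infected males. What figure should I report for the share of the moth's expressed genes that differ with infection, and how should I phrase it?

Let's start with what goes into the numerator. We have 180 plus 120, or 300 genes, but are they all the moth's? Spiroplasma has a very AT-rich genome, so some of its RNA can stick to poly(A)-selecting beads. Those transcripts would occur only in infected embryos and look strongly induced. However, we remove matching contigs before quantifying, and BLASTn should recognise most of them readily. Even 20 survivors would only move our figure from 1.5% to 1.4%. We can check any hits with no reads in uninfected males, but a large correction is unlikely.

Next we look at the denominator. Trinity's genes are clusters of assembled transcripts, and one real gene can be split across several. Gene-level counting already deals with most isoform duplication, and the remaining fragmentation affects both the top and bottom of our fraction. It would have to be strongly uneven between responsive and unresponsive genes to shift the share much, and nothing here suggests that. The 20,000 tested are a reasonable stand-in for the genes expressed at this stage.

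Finally, what does passing the test mean? With two pools of whole embryos per group, we will miss some modest or tissue-restricted changes. That leaves our calculation intact, provided we describe these as genes detected at the stated thresholds.

So we report 1.5%, and we could write: "At 108 hours after oviposition, 300 of the 20,000 Trinity-assembled genes tested (1.5%) were differentially expressed between Spiroplasma-infected and uninfected male embryos (DESeq2, false discovery rate below 0.1, fold change above 2; two pools of 12 embryos per group). Expression in infected males was higher for 180 genes (0.9%) and lower for 120 (0.6%). Contigs matching Spiroplasma were removed before quantification."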